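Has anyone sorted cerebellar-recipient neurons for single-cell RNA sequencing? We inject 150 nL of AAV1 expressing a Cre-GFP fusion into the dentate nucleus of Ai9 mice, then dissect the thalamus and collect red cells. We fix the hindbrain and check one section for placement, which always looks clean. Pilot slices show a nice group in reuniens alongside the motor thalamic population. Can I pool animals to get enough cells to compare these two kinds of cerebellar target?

Screen each hindbrain before pooling, because your reuniens cells may have received Cre from the parabrachial nucleus. It wraps around the superior cerebellar peduncle, and virus apparently travels down that tract while the deposit still looks clean. A tiny amount of Cre makes a cell fully red, so the sorter cannot tell the sources apart. Seeing it in every mouse does not help, as each may leak alike.

Most importantly, section forward along the peduncle and cover the full parabrachial nucleus on the injected side, out to its external lateral part. Look at the other cerebellar nuclei and the vestibular and cochlear nuclei on the way.

Judge the green channel, since real cerebellar input can also make parabrachial cells red. In intact pilot brains, use a single set of microscope settings for the deposit, ventrolateral thalamus and parabrachial nucleus, then keep it for your donors. Barely green nuclei, like those in thalamus, fit transsynaptic delivery. Nuclei about as bright as the deposit suggest infection.

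In the pilots, also look for dense ipsilateral central and basomedial amygdala axons and possibly suprachiasmatic cells accompanying your reuniens group. Discard donors with substantial parabrachial infection or strongly labeled parabrachial pathways. Keep the others separately barcoded, note slight infection, and see whether reuniens yield follows it.

Compare your map with conventional tracer anatomy. Expect mostly contralateral red nucleus, superior colliculus, zona incerta, and motor and intralaminar thalamus. Your motor thalamic sample is on firm ground, but mark reuniens as unresolved until retrograde tracing from there labels dentate neurons. Odd cortical or striatal cells may be two synapses away, and area postrema cells may have met circulating virus.

From now on, inject less and more dorsally, knowing you may sacrifice genuine recipients. The evidence here is slim, the brightness test is approximate, and there is no validated safe dose or rejection threshold, so keep screening.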